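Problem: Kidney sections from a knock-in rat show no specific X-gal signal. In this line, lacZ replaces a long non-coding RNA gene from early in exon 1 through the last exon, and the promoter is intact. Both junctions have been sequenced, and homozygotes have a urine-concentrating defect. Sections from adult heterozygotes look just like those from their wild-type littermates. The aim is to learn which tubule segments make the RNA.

Possible cause: The allele may abolish the RNA without reporting it. Correct junctions, a retained promoter and a phenotype do not show that lacZ is expressed. At mouse Hotair, near-complete replacement from exon 1 gives the knockout phenotype but no useful staining, whereas replacement from exon 2 gives both. Lost regulatory or splicing elements might explain this, though that is untested.

Check: Map the breakpoints and find out whether this exact allele has ever stained. Then stain sections from about five heterozygotes for up to 24 hours, alongside wild-type littermates and proven lacZ tissue. Assay the endogenous RNA in wild-type kidneys of the same age.

Remedy: If the positive control stains and the RNA is present, blank heterozygotes implicate the allele. Locate the RNA by in situ hybridization, or build a reporter that keeps exon 1 and the first intron. Keep the full deletion for physiology, since it is the surer null. If the RNA is absent too, try other ages or inducing conditions.

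Many exon 1 reporters work, and the direct evidence of failure comes from one mouse locus, so let these controls decide.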